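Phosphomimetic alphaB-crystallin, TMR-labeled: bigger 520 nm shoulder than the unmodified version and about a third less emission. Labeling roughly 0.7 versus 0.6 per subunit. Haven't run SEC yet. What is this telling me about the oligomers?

It tells you that more of the dyes are touching each other in the phosphomimetic sample, but not yet that the oligomers differ. A larger 520 nm shoulder with lower emission is the signature of stacked TMR, which reports local contact and cannot give you oligomer size.

My first suspect is the labeling difference. In a simple model where sites pair up and two dyes quench completely, going from 0.6 to 0.7 cuts the unpartnered dyes from 40% to 30%. That is 25% less emission per dye, or about 12% less per subunit, so it could explain much of your result. Stacking also lowers A555 and makes labeling look lower than it is, so remeasure both in 6 M guanidine. The spectra and emission per dye should converge there if stacking is the cause.

The next possibility is a real change in packing or flexibility. Phosphomimetic alphaB generally forms smaller, more dynamic oligomers, and looser segments may free short-tethered dyes to turn face to face, so extra quenching is quite compatible with smaller particles and need not mean closer sites. Dye-induced aggregation is also possible at this loading. Look for a raised baseline at 700 nm and loss of color from solution after a hard spin, and label more lightly if you see either.

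The most useful test is to dilute each preparation with its own unlabeled protein to 0.1, 0.3 and 0.5 dyes per subunit. Keep total protein constant, around 20 µM, and allow several hours at 37 °C for subunit exchange, until the signal settles. Plot A520/A555 and emission per dye against labeled fraction, using a short path for fluorescence to limit inner filtering. If the curves overlap, labeling explains it. If they stay apart, the proteins differ around that site.

For size, run SEC, ideally with MALS, on labeled and unlabeled versions of both at the same loading concentration. The unlabeled pair shows what the mutations do, and the labeled pair shows whether TMR changes that.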